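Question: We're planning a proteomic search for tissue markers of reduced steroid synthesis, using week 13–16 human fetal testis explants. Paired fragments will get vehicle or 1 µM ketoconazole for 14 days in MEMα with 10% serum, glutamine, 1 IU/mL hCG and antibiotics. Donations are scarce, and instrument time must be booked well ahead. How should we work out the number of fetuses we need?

Best answer: Sample size depends on the contrast between your groups, and your recipe contains a stimulus that opposes the intervention. If a pathway is only partly shut and is also being urged on, treated and control outputs may converge. Replication does little for a contrast that has nearly vanished.

In your case, hCG may keep testosterone high despite ketoconazole, probably by compensating for the incomplete enzyme inhibition. A power calculation that assumes suppression would then be too optimistic. You could use up your donations and find no markers, or find proteins that respond to the drug for reasons unrelated to low androgen. Reports from other labs are inconsistent, so settle this in a pilot before booking.

Take hCG out of the shared medium, where it can hide the effect you need, and don't substitute LH. Reserve 1 IU/mL for a separate arm confirming that the tissue can be stimulated. Your second-trimester fragments make enough testosterone without it to show a reduction of roughly 30–45% in medium pooled over 14 days.

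Change the medium every 48 hours, pool it by fragment, and measure testosterone by LC-MS/MS. Calculate percentage suppression as 100 × (1 − treated/mean vehicle value from the same fetus). Once suppression is confirmed, size the main experiment from the variation in paired protein differences in those hCG-free cultures, counting each fetus as one replicate.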